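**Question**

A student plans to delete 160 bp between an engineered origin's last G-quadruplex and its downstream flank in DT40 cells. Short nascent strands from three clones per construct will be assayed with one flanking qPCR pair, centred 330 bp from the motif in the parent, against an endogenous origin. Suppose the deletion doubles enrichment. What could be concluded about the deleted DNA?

**Model answer**

The measuring position changes along with the construct. Wherever a quantity varies over space, relocating the sample adds a difference of its own. Ships surveying plankton can record cooling in a warming ocean region, probably because their routes drift into colder water.

Here the amplicon travels up the nascent strand peak, from 330 to 170 bp. Even with kilobase-long strands, that can give about twice the signal, so the result would not establish that the deleted DNA inhibits initiation.

The student should compare constructs at equal motif-to-amplicon distances. This requires a second pair 160 bp further downstream, with both pairs calibrated on each line's genomic DNA. Dividing by two is no substitute, because the size of the effect is thinly established. Both pairs should be run on both constructs. Only an excess persisting at 330 bp and other matched distances would support a stronger origin.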